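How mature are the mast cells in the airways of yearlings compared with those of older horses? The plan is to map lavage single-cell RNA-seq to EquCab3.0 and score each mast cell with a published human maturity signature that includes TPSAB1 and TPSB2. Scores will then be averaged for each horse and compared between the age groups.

Reads are counted at genomic loci, and the annotation supplies each locus with a name. A signature retrieves counts by those names. An abundant transcript filed under another name therefore adds nothing to the signature's total.

In horse lavage, at least one annotation of EquCab3.0 puts RET among the foremost mast cell markers, reportedly with no TPSAB1 or TPSB2 listed. The likely reason is a tryptase bearing the wrong symbol. Names alone cannot distinguish that from true kinase expression, but the encoded protein can, which leads to the procedure.

First, look up all three symbols in your matrix's annotation, and use any named tryptase that has counts. Next, align the RET protein against human NP_003285.2 and NP_077078.5. A kinase around 1,100 residues long stays RET, and you must search the reference with those human sequences instead. A close match around 275 residues long, with the His-Asp-Ser triad and counts in cells expressing MS4A2 and FCER1A, qualifies as tryptase.

That row might represent one paralogue or several, so copying it into both signature slots would count it twice. Merge the slots, supply the row once as "tryptase (annotated as RET)", and then score both age groups.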